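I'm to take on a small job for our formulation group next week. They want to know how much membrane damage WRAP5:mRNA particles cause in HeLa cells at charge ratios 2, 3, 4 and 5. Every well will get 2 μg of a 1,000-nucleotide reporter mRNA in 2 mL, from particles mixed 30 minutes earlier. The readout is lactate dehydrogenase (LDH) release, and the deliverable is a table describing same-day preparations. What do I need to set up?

I know that this dose is hard on HeLa cells when the particles are fresh. I expect about 20% LDH release, and up to 40% across these ratios. I also know that ratio 5 particles left mixed at 4 °C for a month cause very little. That would matter if I were trying to get healthy expressing cells, pooling old and new preparations, or describing stored material.

Here, every group is mixed on the day, and the table is only about such particles. The damage at 2 μg is the very thing I've been asked to measure. Lowering the dose or aging the mixtures would answer a different question, so the ordinary assay is the right one.

1. I'll seed six-well plates with 220,000 cells per well, 24 hours beforehand. Each replicate plate holds the four ratios, an untreated well and a lysis well.
2. Ratio 5 takes 3 nmol of WRAP5 per microgram of mRNA. For 2 μg, I therefore need 2.4, 3.6, 4.8 and 6 nmol for ratios 2, 3, 4 and 5.
3. I'll dilute peptide and mRNA to 100 μL each in 5% glucose, pipette the mRNA into the peptide, and give every tube 30 minutes.
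4. I'll add each 200 μL mixture to cells in 1,600 μL of serum-free DMEM. The two control wells get 200 μL of the glucose solution.
5. After four hours, all wells get 200 μL of fetal bovine serum.
6. Twenty hours later, I'll lyse the maximum-release well with 0.1% Triton and assay the medium from every well.
7. I'll calculate percent toxicity as 100 × (treated − untreated) ÷ (lysed − untreated), using each plate's own controls.

I'll run it as requested and report the values for particles used 30 minutes after mixing, marking any ratio that reaches the 20% cutoff as toxic.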